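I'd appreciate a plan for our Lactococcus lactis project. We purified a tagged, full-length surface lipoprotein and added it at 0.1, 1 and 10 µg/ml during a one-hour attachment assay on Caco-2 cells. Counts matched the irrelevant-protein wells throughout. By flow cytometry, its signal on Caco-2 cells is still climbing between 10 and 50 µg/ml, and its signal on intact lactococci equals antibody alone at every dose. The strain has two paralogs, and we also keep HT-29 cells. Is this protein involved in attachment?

You cannot tell yet, and the first thing to address is dose. Unchanged counts can conceal competition when a recombinant protein sticks to the bacteria as well as the host, recruiting new bacteria while displacing others. Your lactococci show no binding at any dose, so that explanation does not apply. Continue with the full-length preparation, since making shorter constructs would gain you nothing.

1. Extend the Caco-2 binding titration until the signal levels off, keeping the antibody-only control. It is still rising above your highest assay dose, so many sites were probably left free for bacteria.

2. Repeat the attachment assay at concentrations that reach that plateau. Add protein and bacteria together for an hour, and include the irrelevant protein at each matching concentration.

3. Wash all wells identically, check that the monolayers remain healthy, and count bound bacteria per host cell. Repeat with independently grown cultures.

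4. At each dose, divide the count with your protein by the count with the irrelevant protein. Call this ratio R, and report percent inhibition as 100 × (1 − R), with its uncertainty.

5. If R drops as the cells become saturated, conclude that the protein occupies sites the lactococci use. The two paralogs may use those sites too, so this does not single out one gene.

6. If R stays near one at saturation, other adhesins probably suffice on Caco-2. Repeat both the binding titration and the attachment assay on HT-29, where the available receptors may differ.

7. Where the genetics are workable, test a deletion mutant and its complemented derivative. Bear in mind that compensation by a paralog could leave a single mutant looking normal.

For now, record that you saw no inhibition at subsaturating doses, and keep the protein on your candidate list.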